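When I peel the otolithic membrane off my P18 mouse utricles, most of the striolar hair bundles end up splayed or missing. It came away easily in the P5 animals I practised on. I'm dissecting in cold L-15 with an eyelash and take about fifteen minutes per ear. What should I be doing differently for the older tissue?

Most likely the membrane is more firmly attached by P18, so peeling takes the bundles with it. Loosen it enzymatically first. Open the roof of the utricle to expose the macula, then incubate in protease XXIV at 100 µg/ml in L-15 for 10 minutes at room temperature. Rinse well and float the membrane off with a gentle stream of medium, using the eyelash only to lift an edge. If it resists, give it another five minutes rather than pulling.

The other likely cause is damage on the way in, because the bone is harder now and can collapse onto the macula. Chip it away in small pieces and handle the utricle by its nerve stump without folding it. Fifteen minutes in cold L-15 is reasonable, though I'd open and chill both temporal bones straight away.

To tell these apart, treat one ear with protease and peel the other as usual. If only the treated side looks good, adhesion was the problem. If both are damaged, fix one with the membrane still on and stain with phalloidin to see whether the damage precedes peeling.

Should your experiment rule out enzyme, wash off the otoconia and lift the remaining gel slowly from the edge, accepting a lower yield. For morphology alone, fix before peeling. Avoid calcium chelators if you want transduction, since they break tip links.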